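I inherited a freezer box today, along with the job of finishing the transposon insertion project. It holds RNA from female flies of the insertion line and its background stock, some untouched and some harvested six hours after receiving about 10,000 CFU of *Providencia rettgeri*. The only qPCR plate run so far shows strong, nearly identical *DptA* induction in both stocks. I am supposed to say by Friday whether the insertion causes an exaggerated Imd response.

Can I answer from that plate? It only tells me that the pathway switched on. With this dose and timing, Diptericins can be blind to a missing brake. Perhaps they have hit a ceiling, but I can't assume so.

I need *Attacin D*, since it is Imd-specific in this infection and can go higher. I'll run every sample, normalize to *RpL32*, and calculate 2^(−ΔΔCt) with the infected background stock as calibrator.

*Defensin* deserves some wells too. If both go up, I'll lean toward a general brake like Pirk. If only *AttD* does, I'll suspect something like Pickle, whose effect on Relish-only transcription gets hidden where Toll also contributes. I mustn't carry that logic over to another challenge, because the inputs to each gene can change. I would have to remap them in *Relish* and *spätzle* mutants.

Other groups have had mixed results, so I'll ask for *pirk* flies and infect them the same way. Unless their *AttD* tops wild type, a flat result in my line means little. Friday's answer will be provisional anyway, since a positive needs confirming over a deficiency.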